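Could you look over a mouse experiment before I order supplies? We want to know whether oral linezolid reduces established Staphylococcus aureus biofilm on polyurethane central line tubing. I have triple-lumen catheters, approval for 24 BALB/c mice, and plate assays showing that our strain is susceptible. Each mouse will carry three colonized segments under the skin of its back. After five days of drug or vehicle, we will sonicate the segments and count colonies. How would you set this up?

Most people would implant the segments as whole tubes, which can make a working drug look useless. No blood passes through them, and tissue and immune cells plug the channels. Bacteria inside probably meet little linezolid, yet sonication releases them onto your plates, pulling treated counts toward vehicle counts.

Instead, cut 1 cm segments and split them lengthwise before inoculation, making sure all three channels are exposed. Coat them in serum overnight, incubate with about 10⁶ cells/mL for 90 minutes at 37°C, and rinse. In both groups, implant them with the opened lumens facing down against the tissue. Look for flipped or overlapping segments before closing.

Begin dosing once untreated counts level off, and sample some mice at that point so you can tell killing from suppressed growth. Average log10 CFU within each mouse, then subtract the linezolid group mean from the vehicle group mean.

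Evidence for how much splitting helps is limited, so pilot the setup with vancomycin against vehicle. If vancomycin fails, compare whole and split segments before blaming biofilm tolerance.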